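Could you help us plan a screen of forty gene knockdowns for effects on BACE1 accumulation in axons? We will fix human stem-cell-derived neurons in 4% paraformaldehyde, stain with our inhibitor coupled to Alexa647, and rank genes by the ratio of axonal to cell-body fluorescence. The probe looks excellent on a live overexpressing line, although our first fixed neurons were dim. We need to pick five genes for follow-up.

Settle the dye before ranking genes, or your ratios may describe only background. Alexa647 is part of the ligand and can weaken binding so much that a probe stains live overexpressing cells but fails on fixed ones. Make the Alexa488 conjugate, accepting more autofluorescence, and compare both with the parent in one potency assay containing probe-only wells. This check matters because support for Alexa488 is limited. Then stain fixed neurons at 100 to 300 nM for 15 minutes. Start screening only when you have signal that both 2 µM unlabeled inhibitor pretreatment and BACE1 knockout eliminate.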